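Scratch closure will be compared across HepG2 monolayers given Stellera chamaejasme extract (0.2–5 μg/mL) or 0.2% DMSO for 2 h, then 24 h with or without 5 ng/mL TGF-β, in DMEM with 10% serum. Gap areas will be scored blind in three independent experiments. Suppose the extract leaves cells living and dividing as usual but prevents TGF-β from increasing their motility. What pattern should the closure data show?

I'll start with the empty area left by the scratch and ask what can fill it. Cells can crawl in, spread out or be pushed in by division, while death and detachment can reopen it. The final number, the fraction of the starting gap covered, combines all of these.

Division is my first concern, because the medium contains 10% serum. HepG2 cells double in roughly one to two days, so growth could account for a fair part of closure. But the extract is assumed to leave division and survival alone, so that contribution should be similar with and without it. TGF-β can itself slow HepG2 growth, which would subtract from its motility effect and could leave the extract plus TGF-β wells slightly below baseline. To reverse the pattern, that loss would have to outweigh the extra migration. Over only 24 hours, with arrest taking time to develop and many new cells remaining behind the edge, I expect a modest offset.

Next I follow the gap into the final image. If every well closed completely, the differences would disappear. HepG2 cells move slowly and cling together, so an ordinary scratch several hundred micrometres wide should still be open. Some closure will remain even with a complete block, because basal movement and division continue.

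I therefore expect TGF-β with DMSO to give the greatest closure and the smallest remaining gap. Extract alone should look like DMSO alone. Extract plus TGF-β should fall back to about that baseline at effective concentrations, with intermediate closure wherever the block is partial. The telling comparison is the extra closure caused by TGF-β at each extract concentration, which should shrink towards zero while closure without TGF-β stays roughly flat.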